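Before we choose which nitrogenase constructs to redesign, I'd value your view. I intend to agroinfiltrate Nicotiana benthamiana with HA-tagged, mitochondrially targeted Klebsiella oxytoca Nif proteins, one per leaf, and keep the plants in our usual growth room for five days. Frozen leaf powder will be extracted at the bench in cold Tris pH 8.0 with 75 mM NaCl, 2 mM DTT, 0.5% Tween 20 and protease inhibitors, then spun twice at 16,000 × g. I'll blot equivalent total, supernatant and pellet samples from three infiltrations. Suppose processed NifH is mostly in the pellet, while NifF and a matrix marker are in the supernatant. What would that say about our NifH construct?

If this experiment sent us to redesign the wrong construct, I would look first at extraction, because soluble NifF and a matrix marker show that the mitochondria opened but cannot show how NifH itself tolerates air. Its iron-sulfur cluster is very oxygen-sensitive, so could it have precipitated at the bench? To mislead us, most of the protein would have to start soluble and aggregate during a short, cold extraction with DTT. Oxygen readily destroys activity, but NifH lacking its cluster can remain soluble, and without NifS and NifU, little of yours is likely to carry a cluster anyway. I think that explanation is unlikely, and I wouldn't require anaerobic extraction for this screen.

I also wonder whether the pellet could be precursor stranded outside the mitochondria. You are scoring the processed form, though, which is good evidence that it reached the matrix peptidase.

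What remains is the cause of the insolubility. Klebsiella NifH normally relies on NifM to mature, and with one protein per leaf it has none. That would be a real folding problem in the plant, but it limits how much I can blame the sequence, tag or residual targeting peptide.

I would conclude that this construct is expressed, imported and processed, but that its product is mostly insoluble when expressed alone, and so is unlikely to supply useful Fe protein as it stands. Put it on the list for further work, and try co-expressing mitochondrially targeted NifM first. If it stays in the pellet, change the targeting peptide, tag position or NifH homologue.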